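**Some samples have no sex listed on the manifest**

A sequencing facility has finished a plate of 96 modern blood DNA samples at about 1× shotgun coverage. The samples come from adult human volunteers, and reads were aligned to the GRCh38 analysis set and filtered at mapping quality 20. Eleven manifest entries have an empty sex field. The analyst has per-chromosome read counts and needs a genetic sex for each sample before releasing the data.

**Assessment.** Relative X coverage answers this question, provided the thresholds suit the reference. They need resetting when an imperfect assembly is accompanied by low values in both sexes, as with sheep on Oar_v4.0, where normal females sit around three quarters and fail the human rule. This plate contains human DNA aligned to a highly complete human reference, so the conventional thresholds apply.

**Action.** Divide mapped reads by chromosome length. Take the ratio of the X result to each of the 22 autosomal results, and average those ratios to get Rx. Divide their standard deviation by √22 to get SE, and form the interval Rx ± 1.96 × SE. Report XX when the entire interval is above 0.80 and XY when it is entirely below 0.60. Report anything else as undetermined. No custom calibration is needed.

**Verification.** Values should gather near 1.0 and 0.5, and calls should match the completed manifest entries. Follow up an isolated mismatch or intermediate value as a possible swap, mixture or sex chromosome difference.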